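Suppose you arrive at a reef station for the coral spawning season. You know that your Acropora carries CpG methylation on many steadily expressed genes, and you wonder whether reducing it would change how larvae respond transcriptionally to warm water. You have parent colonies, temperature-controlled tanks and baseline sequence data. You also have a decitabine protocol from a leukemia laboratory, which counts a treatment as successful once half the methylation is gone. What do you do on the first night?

You spend that night comparing compounds. A drug's record in human cells tells you little about an invertebrate embryo. Depending on species and stage, a cytidine analog may block cleavage, deform the animal while leaving methylation intact, or remove just a few percent. Insist on half, and you may end up studying poisoned larvae.

So divide every cross among several inhibitors, each with its solvent control. Include zebularine at 10, 25, 50 and 100 µM, and include GSK-3484862, a non-nucleoside DNMT1 inhibitor, at about 5 µM. In the anemone Nematostella, the analogs are very toxic, whereas that compound strips most methylation and spares development. Will corals follow suit? Kinship is weak evidence, which is why you test.

Next, watch the embryos. Record first cleavage, gastrulation, survival, size and larval structures, and distinguish a small, properly organized planula from a disorganized lump.

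Now comes the step you must never skip, which is measuring methylation itself. A sick embryo may be fully methylated. Use shallow enzymatic methyl sequencing with conversion controls on three or more independent crosses. Take methylated CpG calls over total CpG calls, subtract each treated value from its sibling control, and state both absolute and relative loss.

Pick the lowest dose that gives a dependable loss with gastrulation and body plan intact, and build the experiment around that loss. For 80% power to detect it, you want roughly 8(s/d)² + 2 crosses, with d the expected loss and s the standard deviation of your paired differences. A loss twice that standard deviation needs four crosses. A loss half of it needs thirty-four.

When you run the warming experiment, verify the drop across the whole genome, since scattered losses may never form a significant region. Ask whether the responding genes had methylation to lose. Count transposons too, keeping intergenic copies apart from those inside genes. And before you say that demethylation caused anything, get independent support, such as a DNMT1 knockdown, because an effective drug can still be toxic.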